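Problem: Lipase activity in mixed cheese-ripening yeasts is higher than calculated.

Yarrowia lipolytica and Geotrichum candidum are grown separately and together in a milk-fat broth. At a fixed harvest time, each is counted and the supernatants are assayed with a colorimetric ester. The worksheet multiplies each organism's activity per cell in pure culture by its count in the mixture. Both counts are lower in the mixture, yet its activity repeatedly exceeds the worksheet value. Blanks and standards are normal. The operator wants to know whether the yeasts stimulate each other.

Likely cause: The worksheet assumes that lipase is proportional to cell number. Secreted activity can level off with density, so a diminished population may release almost its usual amount without any stimulation.

Quick check: Add the two measured monoculture rates without scaling. A mixture near this sum is consistent with both yeasts remaining on their plateaus.

Remedy: Confirm that rates add in blended supernatants, allowing for dilution. Stop if the enzymes act synergistically or destroy each other.

Grow each yeast alone to several final densities covering its pure and mixed counts, holding starting fat and harvest time constant. Fit activity against density n as V = un/(K + n), with plateau u and half-saturation density K. Compare a proportional fit, since saturation cannot be assumed for lipases.

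Total the fitted activities at mixed counts to obtain P, and at pure counts to obtain S. Check S against the unscaled sum. Report P − S as the growth effect and observed activity minus P as the apparent secretion change, including counting and fitting errors. Only the latter suggests stimulation, and poor calibration can mimic it.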